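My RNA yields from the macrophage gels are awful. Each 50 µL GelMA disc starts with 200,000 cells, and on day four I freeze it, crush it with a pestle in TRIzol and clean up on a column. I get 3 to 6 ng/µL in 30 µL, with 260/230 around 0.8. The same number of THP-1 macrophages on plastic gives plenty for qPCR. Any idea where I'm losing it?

You're most likely losing it at lysis. Crushed GelMA leaves rubbery fragments that trap cells and RNA, and carryover can foul the column. The 260/230 is less informative, because even trace guanidine drags it down at such low concentrations.

I'd release the cells first. Mince fresh discs and digest in 1 to 2 mg/mL collagenase II at 37 °C with shaking until dissolved, usually 20 to 40 minutes. Pellet, wash once in cold PBS and lyse in 1 mL TRIzol. Digestion can shift inflammatory transcripts, so treat the plastic controls likewise. For fast-changing genes, bead mill frozen discs directly in TRIzol instead, then spin out debris at 12,000 g before adding chloroform.

You may also have far fewer cells by day four, since differentiated THP-1 cells barely divide. Count live cells in the digest, and if numbers are low, try gentler harvesting and a shorter cure. If they stay low, try encapsulating monocytes and differentiating in the gel with 200 nM PMA for 72 hours, since THP-1 cells can survive photocuring in PEG better before differentiation. That varies between setups and may not hold in GelMA, so check viability and CD11b with both orders.

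To test the cleanup, extract 200,000 plated cells with and without a crushed blank gel. A drop with gel means interference, in which case precipitate with isopropanol and glycogen. Otherwise, keep the column, add an extra wash and a dry spin, and elute in 15 µL from a micro column.

Pooling three discs is the fallback. Your existing 90 to 180 ng may already support qPCR of abundant targets, provided a cDNA dilution series shows no inhibition.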